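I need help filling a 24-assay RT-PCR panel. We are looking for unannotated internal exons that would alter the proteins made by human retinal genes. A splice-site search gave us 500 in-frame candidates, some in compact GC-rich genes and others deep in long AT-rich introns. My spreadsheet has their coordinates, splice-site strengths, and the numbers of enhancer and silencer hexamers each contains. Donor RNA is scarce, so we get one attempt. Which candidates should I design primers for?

Your candidates sit in very different sequence backgrounds, yet your motif counts describe only their interiors. Regional composition affects how often hexamers occur, so sorting that spreadsheet could spend your RNA on ordinary pieces of favorable introns. A real exon usually stands out from its immediate neighbors, while a pseudo-exon usually blends in. Rescore before you design anything.

1. Retrieve each candidate and its introns in the direction of transcription. Flag candidates under 46 nucleotides, or with an intron under 126, as outside the tested range.
2. Remove the candidate's first and last 3 bases. Step over 20 intronic bases upstream and 6 downstream, then collect the next 100 on each side. This keeps splice signals from distorting the counts.
3. Scan the three pieces individually, preferably with hexamer lists merged from several sources. A base under overlapping matches counts once.
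4. Find the covered fraction in the candidate, De, and in both flanks together, Di. Calculate (De − Di) / max(De, Di) for enhancers and again for silencers, entering zero when both fractions are zero. This is the step that matters most, particularly for silencers.
5. Run controls. Established exons should average roughly +0.25 for enhancers and −0.4 for silencers. Repeat-free pseudo-exons with good splice sites should sit near zero.
6. Shortlist candidates above about +0.14 for enhancers and below about −0.22 for silencers, refining those limits by cross-validation. For one ordering, try logistic regression on both scores and splice-site strength. That combination is unproven, so check it against exon-only scoring on held-out controls.
7. Assess anything overlapping an antisense Alu against unspliced Alu copies, whose silencer scores already look like those of exons.

Design primers for the best 24, but do not report the remainder as unspliced. These expectations come mostly from ancient coding exons, and young or rarely included ones stand out less.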